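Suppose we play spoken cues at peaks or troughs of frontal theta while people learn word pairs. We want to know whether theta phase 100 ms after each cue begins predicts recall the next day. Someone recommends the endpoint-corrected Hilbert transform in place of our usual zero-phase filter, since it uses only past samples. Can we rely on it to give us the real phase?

Notice that your measurement falls inside the response evoked by the cue. With loud, brief sounds at opposite alpha phases, zero-phase estimates are on target at onset and almost coincide 60 ms later. The endpoint-corrected method keeps them nearly opposite. That is no guarantee of accuracy, for it might simply be slow to register a real reset. And whether speech and theta produce the same split is something you will have to check.

Cut raw windows ending at onset and at 100 ms. Fourier transform them, zero the negative frequencies, and double the positive ones. Multiply by a causal band-pass filter's complex response, borrowing the limits of 0.75 to 1.25 times the individual's frequency, here theta. Invert and take the last angle. Then get zero-phase angles for the same trials, and compare the separation between conditions at both times.

If a memory effect appears under only one method, describe it as depending on that method. Provided both show good targeting at onset, keep the trials, fit the recall model once per estimate, and report both fits.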